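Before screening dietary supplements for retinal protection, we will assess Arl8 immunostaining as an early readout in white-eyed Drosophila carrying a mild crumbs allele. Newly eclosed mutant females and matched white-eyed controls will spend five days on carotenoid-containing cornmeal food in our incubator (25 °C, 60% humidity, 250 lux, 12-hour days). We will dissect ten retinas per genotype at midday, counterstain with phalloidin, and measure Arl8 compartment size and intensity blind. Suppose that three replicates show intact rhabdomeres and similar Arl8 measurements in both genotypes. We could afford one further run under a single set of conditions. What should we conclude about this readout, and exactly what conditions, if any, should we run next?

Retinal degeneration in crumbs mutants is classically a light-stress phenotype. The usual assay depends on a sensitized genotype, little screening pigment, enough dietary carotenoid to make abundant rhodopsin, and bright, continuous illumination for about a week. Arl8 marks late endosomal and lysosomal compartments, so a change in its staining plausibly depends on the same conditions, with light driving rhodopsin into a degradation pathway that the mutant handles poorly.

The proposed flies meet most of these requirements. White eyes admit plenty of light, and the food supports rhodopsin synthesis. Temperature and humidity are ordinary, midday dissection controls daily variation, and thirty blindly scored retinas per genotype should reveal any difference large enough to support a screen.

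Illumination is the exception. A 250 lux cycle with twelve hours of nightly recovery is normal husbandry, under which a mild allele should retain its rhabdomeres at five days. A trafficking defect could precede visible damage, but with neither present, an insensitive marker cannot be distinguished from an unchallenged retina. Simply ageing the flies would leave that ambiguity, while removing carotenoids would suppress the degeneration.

Does an early lysosomal marker really need every part of the classical degeneration regime? That regime is designed to destroy mutant cells, whereas this assay needs intact mutants and undisturbed controls. Stronger light should increase traffic to lysosomes in both genotypes. Removing the night as well could overload the controls, erasing the contrast that a supplement screen depends on.

Principle identifies that danger but cannot locate the useful exposure, which had to be found by trial. With this mild allele, bright days of roughly 2,100–2,500 lux followed by dark nights tend to leave mutant Arl8 compartments larger and brighter than those of controls by five days. At that brightness, continuous light tends to abolish the difference. These settings rest on a narrow base and may not suit other alleles.

The null does not justify abandoning Arl8, because 250 lux was probably insufficient. Run both genotypes for five days with 12 hours at 2,100–2,500 lux and 12 hours of darkness, retaining the food, temperature and scoring. Underexposure is still possible, so confirm that control Arl8 compartments line up near the rhabdomere bases before interpreting the comparison.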